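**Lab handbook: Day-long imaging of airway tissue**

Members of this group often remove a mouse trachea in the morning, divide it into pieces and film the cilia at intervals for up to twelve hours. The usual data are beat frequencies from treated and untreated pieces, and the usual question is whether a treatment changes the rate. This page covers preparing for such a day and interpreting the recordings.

1. Weigh out 8.77 g NaCl and 0.309 g KCl per liter (150 and 4.15 mM). Ordinary saline lacks potassium, and cilia stop in it within about six hours.
2. Include 1.80 g anhydrous D-glucose per liter (10 mM) for anything beyond two hours. This prevents the slowing seen in salts alone, including Dulbecco's phosphate-buffered saline.
3. Leave out calcium, magnesium and buffer unless your question depends on extracellular calcium or controlled pH. Beating persists without them.
4. Use this bath from dissection onward, holding at 37–37.5 °C without added CO₂. Cold plain saline and long refrigeration both reduce the number of beating cells.
5. Pair every treated reading with a simultaneous untreated reading from that animal. Frequency drifts up by about a third, which could pass for stimulation.
6. Count beating cells and track 1 µm beads as well, since damaged tissue can show normal frequency without flow.
7. Rehearse the whole session alongside L-15 with 10% fetal bovine serum, checking viability and pH. The recipe rests on slight evidence, for frequency in fresh mouse trachea only.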